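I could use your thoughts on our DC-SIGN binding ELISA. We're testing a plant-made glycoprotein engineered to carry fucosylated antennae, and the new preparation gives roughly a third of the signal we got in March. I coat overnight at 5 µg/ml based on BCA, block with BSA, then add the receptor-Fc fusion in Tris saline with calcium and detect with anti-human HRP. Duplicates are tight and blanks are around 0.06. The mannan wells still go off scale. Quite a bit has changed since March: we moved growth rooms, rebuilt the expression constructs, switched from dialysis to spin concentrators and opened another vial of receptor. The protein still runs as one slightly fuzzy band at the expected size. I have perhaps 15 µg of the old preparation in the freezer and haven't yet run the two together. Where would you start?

I'd start by running the old and new preparations on one plate with the current receptor. Duplicate twofold dilutions from 5 µg/ml at 50 µl per well use only about 1 µg of each. Coat a second set and detect with an antibody against the protein or its tag to compare how much actually sticks.

If only the new preparation is weak despite equal coating, my best bet is less antennary fucose, which a gel wouldn't reveal. The rebuilt constructs are the first suspect, followed by the growth room. Compare the preparations with an antibody against your intended motif, such as Lewis X or LDN-F, since fucose lectins also see core fucose. If they differ, sequence the plasmids, check the Agrobacterium strains and mixing ratios, and express the old and new constructs side by side. If both now perform poorly, match the old temperature, light and plant age.

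If the new preparation coats less well, suspect the concentration or the spin step. Leaf phenolics can inflate BCA readings, concentrated detergent can block coating, and concentrating can cause aggregation. Compare 1 µg of each on a Coomassie gel, then dialyse an aliquot of the new material, spin it hard and measure it again.

If both preparations are weak, suspect the receptor, although the old protein could also have suffered in storage. Off-scale mannan doesn't clear the new vial, because such a strong ligand can hide a large loss of activity. Titrate the receptor in fresh buffer with 2 mM calcium, against another vial if possible. In future, dilute the mannan to read around 1, and include wells with 10 mM EGTA to confirm calcium dependence.

Keep about 10 µg of the March material in small aliquots. If the plate doesn't settle things, use some for a MALDI comparison of the glycans, released from peptides with PNGase A because plant core fucose blocks PNGase F.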